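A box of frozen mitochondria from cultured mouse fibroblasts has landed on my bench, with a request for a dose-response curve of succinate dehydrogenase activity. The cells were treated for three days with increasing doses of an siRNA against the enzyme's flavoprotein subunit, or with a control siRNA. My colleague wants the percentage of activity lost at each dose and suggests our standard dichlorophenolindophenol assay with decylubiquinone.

Could the decylubiquinone mask the loss? That happens when a quinone-site inhibitor, such as a carboxamide, is present and the added quinone competes with it. I would then rely on native quinone and measure succinate:cytochrome c reductase. But this treatment is an siRNA, which lowers how much enzyme is made, so there is no inhibitor to displace. The standard assay will do. I will follow dye reduction at 600 nm, subtract the malonate-resistant rate, and express activity per milligram of protein as a percentage of the control.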